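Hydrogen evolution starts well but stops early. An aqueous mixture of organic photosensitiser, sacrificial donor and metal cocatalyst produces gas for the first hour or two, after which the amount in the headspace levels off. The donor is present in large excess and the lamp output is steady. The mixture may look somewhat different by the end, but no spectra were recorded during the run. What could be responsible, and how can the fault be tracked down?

Photosensitiser decomposition is the likeliest cause, particularly if the colour changes. The reduced dye often degrades while waiting to pass its electron to the catalyst.

The quickest diagnosis is to run several vials to the plateau, add dye, cocatalyst, both or nothing, then purge and irradiate again. Record the pH and absorption spectrum before and after.

- If fresh dye restarts it, the dye has been lost. Lower the intensity, filter out UV or add more cocatalyst. If colour returns on exposure to air, reduced dye was accumulating, which points to slow catalyst turnover.
- If fresh cocatalyst restarts it, suspect aggregation, poisoning or ligand loss, especially with a dark deposit. Try a stabiliser such as PVP for colloids, or extra ligand for a molecular catalyst.
- If only both together work, they are probably degrading or precipitating together. Spin down a sample, and reduce the salt or add stabiliser if the colour is in the pellet.
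- If purging alone works, suspect air ingress or a leak balancing production. Inject hydrogen into a blank vial and follow it for a few hours.
- If nothing works, correct any pH drift, then suspect oxidised donor. Dehydroascorbate, for example, inhibits even with ascorbate in excess, and TCEP recycles it.

Should the dye still fade under gentler conditions, add it in portions or change to a more robust sensitiser.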